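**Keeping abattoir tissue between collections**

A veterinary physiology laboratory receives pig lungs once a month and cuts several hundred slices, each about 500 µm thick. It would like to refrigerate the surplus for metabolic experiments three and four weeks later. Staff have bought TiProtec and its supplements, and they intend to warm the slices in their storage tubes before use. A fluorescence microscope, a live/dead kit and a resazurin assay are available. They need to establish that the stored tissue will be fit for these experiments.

A preservation recipe should be chosen by what the tissue can do after rewarming. Counting live cells is tempting, but it reports membrane integrity and can miss a large metabolic loss. In human lung slices, TiProtec's iron chelators can roughly halve activity at three weeks and cut it severalfold at four, while staining looks the same. A two-week check also misses the effect.

The human evidence is limited and may not extend to pigs, so the laboratory should test both recipes. Rest slices overnight and measure each animal's resazurin baseline. Randomize matched punches to TiProtec alone or with 100 µM deferoxamine and 20 µM LK 614. After 21 and 28 days at 4 °C, warm them in their tubes for three hours at 37 °C. Assay triplicates for two hours in warm, phenol-red-free medium, and calculate:

Retained activity (%) = 100 × (stored − blank) / (baseline − blank).

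Adopt the recipe that retains more within animals. The choice should not be carried over to hepatocytes or blood vessels, which chelators are known to protect.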